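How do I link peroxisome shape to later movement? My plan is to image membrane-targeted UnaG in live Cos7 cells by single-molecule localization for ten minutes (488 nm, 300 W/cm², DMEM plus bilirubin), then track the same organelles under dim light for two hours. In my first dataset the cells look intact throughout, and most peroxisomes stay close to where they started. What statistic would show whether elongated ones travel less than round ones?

Best answer: Hold off on statistics, because your first ten minutes may have immobilized the cells. Prolonged intense 488-nm light can freeze unprotected cells while leaving their appearance intact. Air also speeds UnaG's off-switching about fivefold, costing the photons you need to classify shapes.

Repeat the acquisition with glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM), added just beforehand. The base is an ample volume of phenol-red-free, high-glucose DMEM with 2% w/v glucose, held at pH 8 by 75 mM HEPES against the enzyme's acid. Removing oxygen sounds wrong for living cells and a label that darkens by oxidation, but blinking persists and the cells are protected, probably because fewer reactive oxygen species form. Switch back to growth medium for tracking.

Survival should extend beyond three hours at your dose, although the evidence is narrow and does not guarantee normal transport. Peroxisomes also use oxygen, so include controls that skip the intense light, both with and without the buffer. If motility agrees across these conditions, compare displacement between shape classes, treating cells as your replicates.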